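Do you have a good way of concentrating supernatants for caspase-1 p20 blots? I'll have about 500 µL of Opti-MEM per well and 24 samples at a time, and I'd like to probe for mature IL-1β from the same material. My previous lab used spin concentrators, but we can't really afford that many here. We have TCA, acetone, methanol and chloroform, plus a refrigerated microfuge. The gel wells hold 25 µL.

Methanol/chloroform precipitation works well for both proteins. Clear the supernatant of cells, then add 500 µL methanol and 125 µL chloroform to each 500 µL. Vortex and spin at about 14,000 g for five minutes. Remove the upper phase without touching the protein at the interface, add 500 µL methanol, mix and spin again. Remove the liquid and air-dry for five to ten minutes, since overdried pellets barely dissolve.

Resuspend in 20 µL of 1x reducing sample buffer, heat at 95°C for five minutes and load everything on a 15% gel. Transfer to a 0.2 µm membrane. Mature IL-1β at 17 kDa is too close to p20 to cut between them, so probe for p20, usually the weaker, then strip and reprobe. With strong signals, split each sample between two gels instead.

Keep the stimulation serum-free, because concentrated albumin distorts lanes, and point the tube hinges outward so you can locate faint pellets. Allow about an hour for 24 samples.

If you keep losing the interface, use 10% TCA for 30 to 60 minutes on ice, spin cold for 15 minutes and wash twice with cold acetone. Should the sample buffer turn yellow, add 1 M Tris base a microliter at a time until it is blue.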